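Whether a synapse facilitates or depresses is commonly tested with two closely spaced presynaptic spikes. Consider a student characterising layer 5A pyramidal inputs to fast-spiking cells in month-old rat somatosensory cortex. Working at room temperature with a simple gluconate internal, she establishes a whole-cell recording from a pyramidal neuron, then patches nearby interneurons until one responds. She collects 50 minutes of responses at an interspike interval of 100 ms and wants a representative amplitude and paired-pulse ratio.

Standard practice is to average all sweeps, but this mixes different states of the synapse. Even a chelator-free internal appears to raise release probability as it dialyses these pyramidal cells. Expect the first EPSP to nearly double within half an hour, with fewer failures and a loss of mild facilitation. Much of this can happen during the search for a partner.

The student should therefore log both break-ins and establish which matters. She should hold an interneuron for at least 45 minutes and then patch a new connected pyramidal cell, and perform the reverse exchange separately. Renewed growth implicates the replaced cell. Present evidence, which is modest, points to the pyramidal cell. Assuming postsynaptic polyamine washout by analogy with other synapses is unsafe, since even the matching layer 2/3 connection does not share this drift.

She should then report amplitude, failures and mean EPSP2 divided by mean EPSP1 for two windows: the first ten minutes after the responsible cell's break-in, and the plateau beyond 30 minutes. The first probably better reflects the intact synapse, and patching the interneuron first helps preserve it.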